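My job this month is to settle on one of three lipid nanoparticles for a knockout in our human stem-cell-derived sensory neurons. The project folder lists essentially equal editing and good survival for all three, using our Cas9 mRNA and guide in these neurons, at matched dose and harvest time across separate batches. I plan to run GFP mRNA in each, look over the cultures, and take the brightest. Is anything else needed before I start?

Fluorescence and editing are different measurements, and in human stem-cell-derived neurons they can put formulations in opposite orders. That would matter if I were dropping dim candidates whose editing was unknown. Here the folder already gives me that comparison, with our cargo in our cells, and all three perform alike. I can't lose a clearly better editor by choosing any one of them, so another sequencing round is unnecessary. I'll run the GFP plate, confirm delivery and cell health, and take the brightest as planned.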